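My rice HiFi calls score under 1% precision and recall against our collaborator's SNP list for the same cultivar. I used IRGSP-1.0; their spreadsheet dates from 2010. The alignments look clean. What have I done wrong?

Probably nothing in your calling. IRGSP-1.0 came out after 2010, so their positions almost certainly refer to an older assembly, such as IRGSP build 4 or 5, or MSU release 6. Small assembly corrections shift everything downstream, which gives almost zero agreement even when both lists are right.

The quickest test is to look up a few hundred of their positions in your FASTA and compare the base with their reference allele. Matching coordinates should give nearly 100% agreement, while the wrong build gives about 25%. Repeat one base to either side, since a jump to full agreement reveals a simple coordinate offset. Also check chromosome names, because chr01, Chr1 and 1 won't necessarily match.

If it is the build, ask which they used, or run the same test against the candidates. Then extract about 100 bases on each side of every SNP from the old assembly, map those to IRGSP-1.0 with BWA-MEM and keep unique, nearly exact hits. Recheck strand and reference alleles afterwards. If the spreadsheet includes flanking sequences, you can map those directly. Failing that, ask for their raw reads and call them afresh, or look for your cultivar in the 3,000 Rice Genomes data.

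Even after conversion, expect low precision, because HiFi will find many real SNPs that a 2010 list missed. Report recovery of their SNPs and genotype agreement at those sites instead. If those remain poor, suspect different seed stocks under one cultivar name.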